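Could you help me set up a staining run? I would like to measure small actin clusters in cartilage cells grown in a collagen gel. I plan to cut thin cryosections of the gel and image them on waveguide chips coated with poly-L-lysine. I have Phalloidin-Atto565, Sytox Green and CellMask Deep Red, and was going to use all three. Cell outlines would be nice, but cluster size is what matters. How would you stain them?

Leave out CellMask. In tissue cryosections on these chips, pairing it with phalloidin can produce unexplained bright spots that phalloidin alone does not, and using Atto647N instead is no cure. In your gel, that is a risk that could distort cluster sizes.

After washing off the cryoprotectant, apply phalloidin at 1:100 in PBS for 15 minutes, then Sytox Green at 1:500 for 10 minutes. Follow each with two 5-minute PBS washes. For outlines, co-stain a spare section, include single-stain controls and examine the bare chip. Take your measurements from the sections without CellMask.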